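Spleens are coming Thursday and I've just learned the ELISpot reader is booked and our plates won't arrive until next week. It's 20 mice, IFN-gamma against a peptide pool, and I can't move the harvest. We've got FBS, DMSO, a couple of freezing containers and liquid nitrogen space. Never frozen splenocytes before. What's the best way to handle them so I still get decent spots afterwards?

Freeze them on Thursday as single-cell suspensions and run the ELISpot when the plates arrive. Peptide responses usually survive well, though counts may drop somewhat, so freeze all groups alike.

Keep spleens in cold medium and work in batches of four or five, mixing groups. Mash through 70 µm strainers, lyse red cells with ACK for one to two minutes, wash and count. Resuspend at 10 to 20 million cells per ml in cold 90% FBS with 10% DMSO, making three 1 ml vials per mouse. Get them to −80 °C in the containers within about ten minutes, then into nitrogen the next day. Two containers typically hold only 24 to 36 vials, so borrow more or use a thick polystyrene box for backups.

Thaw quickly at 37 °C, dilute slowly into 10 ml of warm complete medium, and wash twice, with DNase if they clump. Rest for one to two hours at 37 °C, since overnight resting loses many mouse cells, then strain and recount. Expect to recover about half.

Plate 250,000 to 400,000 live cells per well in triplicate with 1 to 2 µg/ml of each peptide for 18 to 24 hours, alongside DMSO-matched and ConA controls. Thaw a spare vial beforehand, aiming for over 70% viability. Developed plates keep for weeks dry and dark, so the reader can wait.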